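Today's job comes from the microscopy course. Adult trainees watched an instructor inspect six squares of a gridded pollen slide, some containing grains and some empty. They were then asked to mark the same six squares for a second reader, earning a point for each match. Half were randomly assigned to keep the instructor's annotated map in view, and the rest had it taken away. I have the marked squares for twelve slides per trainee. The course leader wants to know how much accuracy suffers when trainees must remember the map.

Empty squares and a withdrawn map make me pause. When people are supposed to collect rewards, removing an example can prompt a minority to duplicate it, useless choices and all. Their poor scores then pass for memory failure unless individual strategies are sorted out.

But what earns a point here? It is a match to the instructor, whether or not the square holds pollen. Both groups were asked for exact reproduction. A trainee who duplicates the map gets full marks, so faithful copying cannot be lowering either group's score. I have no reason to separate out copiers.

I'll score each slide as matches divided by six, counting the instructor's empty squares as correct. Then I'll average the twelve slides within each trainee and compare the two groups, using a Welch confidence interval for the difference. Accuracy with the map minus accuracy without it, in percentage points, is the recall cost the course leader wants.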